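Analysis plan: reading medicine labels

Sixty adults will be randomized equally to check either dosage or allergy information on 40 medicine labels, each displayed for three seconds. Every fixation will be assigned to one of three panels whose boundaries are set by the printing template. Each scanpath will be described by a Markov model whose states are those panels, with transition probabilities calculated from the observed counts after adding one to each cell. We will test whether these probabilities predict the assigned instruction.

Repeating an analysis across fitting seeds is necessary when gaze models have hidden states estimated from random starting values. Different starts can then yield different features and different conclusions, which permuting labels on one set of fits cannot expose. Here the states are observed panels and the probabilities come from counting. The same recording always produces the same features, so we will compute them once and use a standard permutation test.

For each medicine label, we will evaluate a linear discriminant by leave-one-participant-out cross-validation. Its input will be the first principal component, calculated by exact decomposition. Scaling and components will be estimated from the training participants, pooled across instructions. The test statistic will be mean accuracy over the 40 medicine labels.

We will permute instructions among participants 2,000 times, carrying each assignment across all of a person's trials and repeating the cross-validation. If b permuted means equal or exceed ours, p = (1 + b)/2,001. A permuted average well above 50% will prompt a search for leakage. We will report observed accuracy, empirical chance and this single p-value, alongside fixation counts and durations.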